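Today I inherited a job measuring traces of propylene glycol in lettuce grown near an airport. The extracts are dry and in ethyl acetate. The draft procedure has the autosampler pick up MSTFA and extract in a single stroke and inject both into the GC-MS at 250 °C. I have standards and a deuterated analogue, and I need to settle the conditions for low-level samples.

My reaction happens in the liner, and MSTFA, boiling near 130 °C, probably leaves too quickly at 250 °C. I will start at 100 °C and scan both sides, dividing raw areas by those of an equal amount fully derivatized in a vial. Isotope ratios would conceal losses. Conversion may well stay below half, so I will also try ramping from 60 to 250 °C at 2 °C/s with 120 seconds splitless. This guidance comes from chloropropanols and labs disagree, so my own scan must decide for the glycol.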